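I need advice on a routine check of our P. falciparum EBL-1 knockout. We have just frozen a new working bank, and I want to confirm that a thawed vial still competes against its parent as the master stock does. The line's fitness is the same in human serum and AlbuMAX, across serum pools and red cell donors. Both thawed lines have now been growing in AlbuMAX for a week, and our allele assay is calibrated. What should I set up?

Mix synchronized rings 1:1 in replicate AlbuMAX wells, matching the conditions used for the master stock. A parallel serum arm is needed when a ligand knockout's cost might depend on the supplement, but you already know that the media agree for this line. AlbuMAX alone will do for this follow-up. Sample at mixing and each cycle for seven cycles, regress the log of the knockout-to-parent ratio on cycle number, and take minus the slope as the cost. Compare that estimate and its uncertainty with your master stock's AlbuMAX value.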